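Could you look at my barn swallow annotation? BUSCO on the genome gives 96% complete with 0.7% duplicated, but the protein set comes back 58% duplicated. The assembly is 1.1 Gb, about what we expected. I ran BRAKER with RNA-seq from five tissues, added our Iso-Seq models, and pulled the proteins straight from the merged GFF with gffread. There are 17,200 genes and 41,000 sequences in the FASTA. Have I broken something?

Almost certainly nothing is broken. gffread writes one protein per transcript, and you have about 2.4 per gene, so BUSCO is counting alternative isoforms as duplicates. Your genome's 0.7% duplication, assembly size and gene count all look right for a songbird.

To get the figure you want:

1. Keep the longest isoform per gene with `agat_sp_keep_longest_isoform.pl --gff merged.gff -o longest.gff`.
2. Extract the proteins with `gffread -y longest.faa -g genome.fa longest.gff`, and check that you have roughly 17,200 sequences.
3. Rerun BUSCO in protein mode with the same version and lineage you used for the genome. Duplication should fall to around 1 or 2%, with completeness near 96%. A slight drop after filtering is normal, since the longest isoform isn't always the best match.

If duplication stays above a few percent, look up some duplicated hits from BUSCO's full_table.tsv in the GFF. Overlapping models on the same strand mean that BRAKER and Iso-Seq transcripts from one locus kept separate gene IDs. Group them with `agat_sp_fix_overlaping_genes.pl` (that is how it's spelled), then filter again.

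Keep the full GFF as your released annotation and for expression work, because those isoforms are much of what the Iso-Seq bought you. Use the reduced set for orthology analyses and for the BUSCO score you report.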